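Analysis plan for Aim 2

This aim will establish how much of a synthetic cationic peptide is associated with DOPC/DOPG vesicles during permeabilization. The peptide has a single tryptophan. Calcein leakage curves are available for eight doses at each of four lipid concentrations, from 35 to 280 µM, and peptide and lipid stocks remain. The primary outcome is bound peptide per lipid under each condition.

Binding will be determined from blank-corrected tryptophan spectra of matched, dye-free incubations. Each will be resolved into two log-normal bands, with the free band's shape and position fixed by a peptide standard in buffer. Its amplitude relative to that standard, times the standard's concentration, gives free peptide. The outcome is (total − free peptide)/lipid. We will interpolate between conditions because partitioning may change non-monotonically with either concentration. Leakage-derived coefficients will be labelled apparent regardless of fit quality, since they can run severalfold higher. That expectation rests on little evidence, so we will report both.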